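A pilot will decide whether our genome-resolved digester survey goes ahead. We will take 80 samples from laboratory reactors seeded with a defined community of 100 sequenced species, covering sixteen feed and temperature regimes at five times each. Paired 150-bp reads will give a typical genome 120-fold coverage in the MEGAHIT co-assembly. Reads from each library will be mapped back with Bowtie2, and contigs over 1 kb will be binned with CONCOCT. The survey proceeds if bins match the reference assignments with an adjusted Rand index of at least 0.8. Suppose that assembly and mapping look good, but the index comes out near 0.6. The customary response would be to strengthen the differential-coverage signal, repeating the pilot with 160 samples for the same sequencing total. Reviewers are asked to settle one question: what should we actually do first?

Doubling the samples assumes that CONCOCT lacks the information to tell genomes apart, and an index of 0.6 does not establish that. You could run a flawless second pilot and get the same score because the information was there and the clustering failed to use it.

Poor assembly or mapping would be my first suspects, but both look good, and 120-fold coverage is ample. Close relatives could be merging, although you have given no reason to think they dominate the community. The five time points within each regime may be largely redundant, but further samples from those regimes would probably be redundant too.

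What would doubling actually change? A typical genome now has 1.5-fold coverage per library, or about five read pairs on a 1-kb contig. With 160 libraries, that becomes 0.75-fold and two or three pairs. You would have twice as many coverage measurements, each noisier and more often zero. CONCOCT log-transforms these, combines them with composition, and fits a Gaussian mixture after retaining enough principal components to explain most of the variance. Noise counts towards that variance, so shallow libraries can add dimensions that make clusters harder to estimate. You may already have divided the reads too finely, in which case the customary remedy could make things worse, although labs have had mixed results on whether many shallow samples hurt binning.

That can be tested without new material. Pooling neighbouring time points within regimes reduces the number of coverage columns while keeping every read and the same assembly. If the index rises, sparse or excessive dimensions were hurting you. If it falls, the temporal detail is useful and more samples become defensible. If it barely moves, sample number is unlikely to be the main limit, and your references will show which species are being split or merged.

I would therefore hold off on the 160 samples and first rebin the existing data, comparing the original 80 columns with 32 (early and late within each regime) and 16 (one per regime), using identical contigs and scoring. I am confident that this is the right first step, though only moderately confident that pooling will help, and it may not reach 0.8.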